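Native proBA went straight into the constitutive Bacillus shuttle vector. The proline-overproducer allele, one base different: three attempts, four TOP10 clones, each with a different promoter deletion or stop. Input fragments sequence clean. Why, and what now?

The overproducer allele is almost certainly being selected against in E. coli. Constitutive Bacillus promoters are often active there, and four different inactivating mutations from clean input mean you're recovering only the escapers. Feedback-resistant ProB at high copy probably drains glutamate and ATP or accumulates a reactive intermediate. Another identical attempt is unlikely to help.

1. I'd bypass E. coli. Assuming your host is B. subtilis, transform competent cells directly with a concatemeric ligation or a rolling-circle-amplified assembly, since natural transformation needs plasmid multimers. Run the native allele alongside. If only that comes through intact, the construct is a burden in Bacillus too.
2. In that case, or if you want a stable production strain, integrate a single copy at amyE. Use a linear fusion PCR product with a marker and roughly 1 kb flanks, ideally with an IPTG-inducible promoter.
3. If you need plasmid from E. coli, use a repressed promoter with its repressor on the vector, or a strain that lowers ColE1 copy number, such as CopyCutter EPI400. Grow at 25 to 30°C and pick the small, late colonies, because the large ones are likely to be broken.

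Sequence the promoter and whole operon from the final Bacillus strain and freeze it immediately. Confirm overproduction with an acid ninhydrin assay on minimal-medium supernatant, compared with the native allele.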